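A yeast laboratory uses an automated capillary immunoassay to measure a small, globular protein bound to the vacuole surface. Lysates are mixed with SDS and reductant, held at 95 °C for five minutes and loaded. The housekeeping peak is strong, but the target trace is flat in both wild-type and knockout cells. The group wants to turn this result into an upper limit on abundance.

Start with what produces a peak. In the linear range, its area is A = kNf, where N is the amount of target, k is the detection response, and f is the fraction still measurable after preparation.

A flat trace means that A lies below a threshold L, so N < L/(kf). The obvious calculation sets f to one. Yet heating in SDS can erase the signal of even a globular membrane-associated protein, and as f approaches zero, the limit becomes meaningless. The housekeeping protein has its own f and offers no reassurance. Capillaries offer none either, because heating precedes separation.

To isolate the effect, hold N fixed. Lyse cells cold with protease inhibitors, add reducing sample buffer, and split the mixture. Give one portion 10–15 minutes at room temperature and the other 5 minutes at 95 °C. In the same run, A(heated)/A(unheated) = f(heated)/f(unheated).

How often this ratio falls below one is unknown, so measure it. Use whichever preparation gives the larger peak absent from the knockout. If both stay flat, calibrate the limit with purified target spiked into unheated lysate.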